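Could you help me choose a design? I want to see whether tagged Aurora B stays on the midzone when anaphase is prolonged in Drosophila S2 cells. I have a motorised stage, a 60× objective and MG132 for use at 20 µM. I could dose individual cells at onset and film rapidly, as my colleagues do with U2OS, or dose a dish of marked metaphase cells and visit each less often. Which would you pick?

Your first design depends on a response arriving as fast in a new system as in the familiar one. Where it arrives later, a perfectly capable system gets scored as unresponsive. One protein of the TANGO2 family needs hours to show that it binds heme, possibly because the heme is supplied oxidised, and a quick measurement misses the binding entirely.

For you, the measurement closes when cyclin B runs out. MG132 beats that deadline in U2OS, but in S2 cells it is roughly 30–60 minutes late, with slow uptake the likely though untested reason. You would film normal exits, and might attribute Aurora B's ordinary behaviour to a prolonged anaphase that never occurred.

Choose the second design. Mark many metaphase cells without favouring those about to separate, take a baseline, and add 20 µM. Leave it in and revisit every five minutes, undeterred by early exits. Keep cells entering anaphase about 30–60 minutes after addition, checking this tentative window as you go. You can then film those faster, scoring Aurora B before the spindle reorganises.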